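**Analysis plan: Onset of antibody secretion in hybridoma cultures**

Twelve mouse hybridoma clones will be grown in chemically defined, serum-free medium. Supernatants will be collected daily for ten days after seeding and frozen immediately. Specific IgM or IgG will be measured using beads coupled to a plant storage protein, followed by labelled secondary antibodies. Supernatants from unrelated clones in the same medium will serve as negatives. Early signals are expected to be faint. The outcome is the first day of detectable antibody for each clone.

Faint bead signals can be lost when samples contain active serum complement. For serum, heating at 56°C for 30 minutes is a possible remedy, although reports are inconsistent and it needs checking against untreated aliquots. These cultures contain no serum to supply complement, so supernatants will be assayed unheated in the standard way. For each isotype, the threshold will be the mean plus three standard deviations of the negative supernatants at the same dilution. Onset will be the first day above that threshold, with earlier days recorded as not detected.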